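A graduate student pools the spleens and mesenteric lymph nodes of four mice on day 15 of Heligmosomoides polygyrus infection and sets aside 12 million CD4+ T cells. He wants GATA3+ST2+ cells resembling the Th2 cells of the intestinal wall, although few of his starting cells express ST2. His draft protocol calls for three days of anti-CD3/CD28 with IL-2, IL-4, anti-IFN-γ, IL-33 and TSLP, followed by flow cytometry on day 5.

**Question 1. Which change to the draft matters most, and why?**

He should remove anti-CD3/CD28. Priming has taken place in the animal, and IL-2 plus IL-33 is enough to bring on the tissue-like state. The antibodies expand GATA3+ cells but give a lower frequency and a smaller number of ST2+ cells, by an unknown mechanism. IL-33 offsets this only slightly. Parasite antigen is no solution, because it also yields ST2-negative cells.

**Question 2. How should he set up the culture?**

He should suspend total CD4+ cells, without ST2 selection, at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Arginine stays at its usual level of about 1.1 mM. At 1.2 mL per well, he can fill twenty wells of 12-well plates.

Production wells remain uncoated and receive 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 on day 0, then grow for five days. IL-4 and anti-IFN-γ can go. TSLP adds nothing as drafted, so he should either omit it or pair it with IL-25, both at 25 ng/mL. The pair gives more cells, though less is known about them.

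**Question 3. How should he judge the outcome, and what may he claim?**

He should reserve IL-2-only and anti-CD3/CD28 control wells and compare absolute GATA3+ST2+FOXP3− counts. With IL-2 and IL-33, about half the IL-4-expressing cells should carry ST2, and most should make amphiregulin after PMA/ionomycin. Supernatant amphiregulin is the clearer test, because IL-2-only cells can stain positive after stimulation yet secrete almost none in culture. CCR8 should increase, with KLRG1 on a subset.

He may call the cells tissue-resident-like. They express less CCR8 than true tissue Th2 cells, and their capacity for residence is unproven. The evidence covers only this infection model, and shorter antibody pulses remain untested.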